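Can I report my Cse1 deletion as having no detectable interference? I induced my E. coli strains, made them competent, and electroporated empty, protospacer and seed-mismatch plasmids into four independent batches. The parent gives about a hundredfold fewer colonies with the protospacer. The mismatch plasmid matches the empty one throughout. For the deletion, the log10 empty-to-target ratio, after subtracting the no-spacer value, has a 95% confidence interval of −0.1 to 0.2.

Each colony you counted arose from a plasmid establishing itself in one cell that had already been induced. Negative results deserve suspicion when they come from plaques, where repeated infection cycles can hide partial defence, but your measurement involves no such cycles. Your controls behave properly, and your interval includes zero while excluding even a twofold reduction. So yes, take the result at face value. Write that the deletion shows no detectable interference under these conditions, and give the interval alongside that statement.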